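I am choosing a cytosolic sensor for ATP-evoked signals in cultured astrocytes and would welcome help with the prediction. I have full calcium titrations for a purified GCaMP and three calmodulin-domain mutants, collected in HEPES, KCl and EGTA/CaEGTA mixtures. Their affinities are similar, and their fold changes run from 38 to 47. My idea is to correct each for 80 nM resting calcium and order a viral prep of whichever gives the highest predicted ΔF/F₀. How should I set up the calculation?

Your buffer recipe contains no magnesium, whereas the sensors will meet roughly 0.5–1 mM free Mg²⁺ in cytosol. By binding calmodulin, it can make the calcium-free state several times brighter while the saturated state stays put. Even single mutants can differ sharply in this respect, so the error will not cancel, and a resting-calcium correction cannot recover it. Treat your ranking as unresolved and hold the order.

First, collect four readings per variant at equal protein concentration: calcium-free and saturated without magnesium, then both with 1 mM free Mg²⁺. Use astrocyte cytosolic pH and a chelation calculator to set the free ions.

Second, rank by R = Fsaturated/Fcalcium-free in magnesium. This is the measurement most likely to change your choice. Also take M, the ratio of baselines with and without magnesium. Provided the maximum is unchanged, the new R equals the magnesium-free R divided by M. See whether the ranking survives from 0.5 to 2 mM.

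Third, redo the titrations in magnesium to obtain Kd and the Hill coefficient n, along with kinetics if timing matters. Your existing constants may overstate calcium affinity.

Fourth, make your calculation with the new values. With c = 80 nM, use θ = cⁿ/(Kdⁿ + cⁿ) and maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1. Cells may deliver half of R − 1 or less, so put more faith in ratios between variants.

Fifth, inspect saturated brightness, since a dark baseline can give a dim protein an impressive range.

Finally, transfect the best candidates into parallel astrocyte cultures and apply ATP and ionomycin. Watch for flat tops or non-exponential decays, which can mean saturation is distorting the comparison. This check matters because the magnesium evidence is limited to a few close relatives in solution, and an advantage in one cell type can shrink in another.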